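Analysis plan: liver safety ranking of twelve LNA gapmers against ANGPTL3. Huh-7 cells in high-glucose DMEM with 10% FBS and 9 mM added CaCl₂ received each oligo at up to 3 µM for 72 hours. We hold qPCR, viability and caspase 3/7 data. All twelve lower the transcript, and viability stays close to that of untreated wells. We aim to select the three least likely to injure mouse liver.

These hepatoma cells were dosed in glucose, so glycolysis could sustain them through mitochondrial injury. A hepatotoxic gapmer may therefore look nearly harmless despite good uptake. Selection will wait for a repeat in galactose, which forces reliance on oxidative phosphorylation.

We will dose up to 3 µM in glucose-free DMEM containing 10 mM galactose, 10% FBS and 9 mM added CaCl₂, alongside matched glucose plates. Both arms will include known hepatotoxic and tolerated oligos. A pilot spanning two to five days will identify when those controls separate best.

Each background-subtracted viability or caspase signal will be divided by that of oligo-free cells in the same sugar and calcium. A valid run requires healthy untreated galactose cultures and distinct control responses, which will set our thresholds. Concentration-dependent viability loss or caspase activation in galactose will flag a candidate regardless of its glucose result.

Evidence for this approach with gapmers is thin, so we will calibrate it against compounds with known mouse outcomes before ranking.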